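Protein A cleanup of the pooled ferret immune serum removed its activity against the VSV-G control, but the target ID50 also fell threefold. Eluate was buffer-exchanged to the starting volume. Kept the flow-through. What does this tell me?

Your pool most likely contains real target-neutralizing IgG plus a separate, non-IgG inhibitor of VSV-G. Ferret serum can inhibit VSV-G nonspecifically without that invalidating the target titer. The threefold drop doesn't yet mean that two thirds of the titer was nonspecific, because restoring the volume doesn't restore lost antibody. There are three likely explanations, in this order.

1. IgG recovery was incomplete. If IgG remains in the flow-through, reload it onto more resin with a longer contact time. If it is missing from both fractions, check the elution and buffer exchange.
2. Some target activity was in the unbound material. This could be specific IgM or IgA, especially in early bleeds, or the nonspecific inhibitor itself.
3. Acid elution damaged the antibody. Next time, collect directly into about one tenth volume of 1 M Tris at pH 8.5 to 9.

Titrate the starting serum, eluate, flow-through and recombined fractions against both pseudotypes in one run, correcting for dilution, since threefold is close to between-run variation. Measure ferret IgG in each by ELISA.

If only about a third of the IgG was recovered, loss explains the drop. If recovery is good and recombining restores the titer, the missing activity is in the flow-through, and similar activity in naive flow-through would mark it as nonspecific. Good recovery without restoration suggests damage.

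Meanwhile, treat the eluate ID50 as a conservative estimate of specific activity. If you purified only to clear the control, try replacing VSV-G with RdPro, a modified RD114 envelope that ferret sera appear to spare. If it stays flat with unfractionated naive and immune sera, and naive serum spares the target, skip the cleanup and use whole-serum titers normalized to no-serum wells.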